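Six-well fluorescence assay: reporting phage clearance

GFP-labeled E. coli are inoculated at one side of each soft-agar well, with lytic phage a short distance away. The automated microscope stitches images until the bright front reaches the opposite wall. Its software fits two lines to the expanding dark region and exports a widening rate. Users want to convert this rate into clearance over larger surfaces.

1. Label the rate as early behavior only. Attractant spared by lysis can turn the bordering fronts inward until they fuse, leaving a slender infection moving steadily with them. Wells are too short to reveal this.
2. Repeat on a 24-cm plate under mineral oil for two days, giving the fronts room to meet.
3. Report the leading gap once its width is constant and infection keeps pace, because earlier values are temporary.
4. For forecasts, model latency in several stages and track food and attractant independently. Simplifying either can wrongly keep the gap open.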